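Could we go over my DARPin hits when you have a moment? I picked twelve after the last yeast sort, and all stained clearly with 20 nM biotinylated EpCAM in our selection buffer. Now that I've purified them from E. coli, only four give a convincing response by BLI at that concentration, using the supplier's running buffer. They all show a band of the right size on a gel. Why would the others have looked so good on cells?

Most likely the other eight are weaker binders that benefited from avidity. Yeast carry tens of thousands of DARPins, and recombinant EpCAM is often dimeric, particularly as an Fc fusion, so it can hold on to two at once. With EpCAM on the sensor, a monomeric DARPin with a 500 nM Kd would occupy only about 4% of sites at 20 nM.

I'd check the possibilities in this order, with one of your four good clones as a control:

1. Test for weak binding by loading biotinylated EpCAM on streptavidin sensors and running each DARPin at 1 to 2 µM, subtracting an unloaded reference sensor. Titrate responders in threefold steps. DARPins are small and give modest signals, so aim for about 1 nm of EpCAM loading.

2. Repeat that run in your selection buffer, because different salt, pH, detergent or carrier protein can change binding. Match the baseline and sample buffers. If binding returns, change one component at a time to find the dependence.

3. Check the proteins that remain negative by size exclusion, since a correct gel band doesn't show that they are folded or monomeric. Retest the monomer peak, and measure concentration using each clone's own extinction coefficient, as some DARPins absorb very little at 280 nm.

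4. Look for binders to something other than EpCAM by staining the yeast with detection reagent alone, and with an unrelated biotinylated protein carrying the same tag. Drop any that stain. Real binders should also be competed by excess unlabelled EpCAM.

The first two checks fit on one plate and will probably explain most of the eight. If they don't, immobilise the DARPins and use 20 to 200 nM EpCAM in solution, choosing a capture tag that EpCAM lacks. This mimics the yeast arrangement and gives a larger signal. If that was already your orientation, put buffer and protein quality first.

Meanwhile, take the four forward. The weaker clones are mainly worth rescuing if you need other epitopes.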